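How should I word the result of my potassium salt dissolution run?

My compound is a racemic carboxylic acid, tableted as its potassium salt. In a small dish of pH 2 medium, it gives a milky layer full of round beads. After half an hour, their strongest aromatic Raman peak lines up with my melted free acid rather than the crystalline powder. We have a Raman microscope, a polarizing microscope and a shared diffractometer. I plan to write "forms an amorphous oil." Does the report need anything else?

Yes, it needs an independent test for crystals. Your peak argues against the powder you measured, but another polymorph could peak where the melt does. Beads can also crystallize without losing their roundness. The evidence for this comes from one drug, so its frequency is unknown, and you should check yours.

Run it again, taking separate samples from the tablet face, milky layer and any sediment at, say, 2, 10, 30 and 60 minutes. View each straight away, wet, between crossed polarizers while turning the stage. Take Raman spectra of bright regions to distinguish product from leftover salt. Don't borrow a second harmonic microscope for this, since many racemates form centrosymmetric crystals that it cannot see.

Compare entire spectra too, including 2850–3100 cm⁻¹, looking for shifts or shoulders. Log pH, because the salt can neutralize your small volume and redissolve the beads. Confirm suspect crystals by powder diffraction on several repeats, bearing in mind that drying may alter them.

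Write "amorphous" only with a full melt match and no detected order. For now, say that the peak differs from the reference crystal's but leaves the form unresolved.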